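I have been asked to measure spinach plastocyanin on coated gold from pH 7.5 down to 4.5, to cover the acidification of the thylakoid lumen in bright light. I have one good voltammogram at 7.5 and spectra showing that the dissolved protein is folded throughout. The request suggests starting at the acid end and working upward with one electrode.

Starting there could spoil every later reading. Those spectra only describe dissolved protein, and in acid a surface can inactivate it for good, probably by deforming it while it remains attached. That may not happen here, so I need this coating's own limit. I will finish the essential scans at 7.5, then step downward with a new film each time. Back at 7.5, I will divide final by initial baseline-subtracted peak area and compare with identical swaps at constant pH. Unrecovered films get discarded, and collapsed waves get no midpoint.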